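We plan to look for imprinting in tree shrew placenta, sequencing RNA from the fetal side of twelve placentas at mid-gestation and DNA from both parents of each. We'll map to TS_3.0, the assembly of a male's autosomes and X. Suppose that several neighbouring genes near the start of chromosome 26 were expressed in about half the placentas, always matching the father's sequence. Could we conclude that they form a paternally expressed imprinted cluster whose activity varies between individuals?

That inference treats an unseen copy as present but silent, and its presence is vouched for only by a chromosome label. Those labels come from a male whose Y has no entry. When an assembly has no slot for part of its input, that part can be lodged in another chromosome and be assumed to follow its rules of inheritance.

Y genes placed on chromosome 26 would produce your whole pattern. They would match the father because only he carries them, and appear in half the placentas because half the fetuses are male. You would be claiming the silencing of a maternal allele that doesn't exist.

So you couldn't conclude it yet. A reference without a Y can hold megabases of Y inside its X or an autosome, and in TS_3.0 the first 3.1 Mb of chromosome 26 has coverage only in males. Use your parental DNA to assign linkage. Normalise each parent to autosomal depth, keep sites with no reads, and plot mothers against fathers along the region. Equal depth supports an autosomal locus, whereas maternal depth below about 30% of paternal depth makes it candidate Y. Mismapped reads can lift true Y above that line, so don't count intermediate values as autosomal. Sex the fetuses to see whether only sons express the genes, and confirm by PCR on DNA from both sexes. If the products are male-specific, remove those genes from the imprinting analysis.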